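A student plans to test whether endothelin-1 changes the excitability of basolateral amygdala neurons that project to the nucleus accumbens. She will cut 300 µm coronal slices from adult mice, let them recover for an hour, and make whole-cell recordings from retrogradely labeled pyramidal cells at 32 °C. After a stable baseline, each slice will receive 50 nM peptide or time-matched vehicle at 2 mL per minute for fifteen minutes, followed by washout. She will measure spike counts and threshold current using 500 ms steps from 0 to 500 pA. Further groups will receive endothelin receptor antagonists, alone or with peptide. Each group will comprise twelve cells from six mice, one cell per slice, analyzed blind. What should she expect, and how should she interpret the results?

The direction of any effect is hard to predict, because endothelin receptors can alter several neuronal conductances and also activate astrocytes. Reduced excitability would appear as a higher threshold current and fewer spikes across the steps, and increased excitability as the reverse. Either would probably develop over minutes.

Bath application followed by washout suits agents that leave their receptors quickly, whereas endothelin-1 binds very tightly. Washout therefore cannot separate a lasting response from a damaged recording. What else in the slice responds to this peptide and could disturb the cell? Endothelin-1 is a powerful vasoconstrictor, and slices retain vessels whose contraction could pull tissue against the pipette. Vehicle would not reproduce that, and antagonists could block it, so an artifact could pass both controls.

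The dose at which this happens cannot be calculated and had to be measured experimentally in slices. From about 1 nM upward, vessels tend to constrict, recordings destabilize and spikes disappear, whereas recordings usually hold near 200 pM. Those limits rest on thin evidence, and movement is only the probable cause.

She should replace 50 nM with 200 pM, adding 100 µL of 100 nM peptide per 50 mL of bath. She should image a nearby vessel and require series resistance within 15% of baseline, lowering the dose if either check fails. Reduced firing that antagonists prevent would then support receptor-mediated modulation. Silence at 50 nM would not establish neuronal inhibition.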